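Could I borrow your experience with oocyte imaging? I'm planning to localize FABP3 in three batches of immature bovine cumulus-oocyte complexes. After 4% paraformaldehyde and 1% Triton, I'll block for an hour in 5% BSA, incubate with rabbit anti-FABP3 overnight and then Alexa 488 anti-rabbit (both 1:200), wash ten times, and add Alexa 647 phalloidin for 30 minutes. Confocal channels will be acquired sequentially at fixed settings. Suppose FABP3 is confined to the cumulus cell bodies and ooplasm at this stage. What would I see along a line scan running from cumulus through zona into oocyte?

If I imagine this ending in a wrong answer, I see green signal in the zona being read as FABP3 inside transzonal projections. Working backwards, I first suspect zona autofluorescence or retained secondary antibody. To mislead, that background would have to stand well above baseline and appear to follow the actin strands. After BSA blocking and ten washes, I would expect at most a faint, diffuse haze, and a complex stained without primary at the same settings would reveal either source.

What could get past that control? It cannot see primary antibody sticking to the zona, although matched rabbit IgG would help assess this. But the zona is permeable to IgG, so unbound antibody can wash out, and antibody stuck to the matrix has little reason to trace individual projections. I think convincing false strands are unlikely.

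The other blind spot is real fluorescence from cumulus cells above or below the focal plane. The zona is roughly 10 to 15 µm thick, against an optical section of roughly 1 to 2 µm, so this should only soften its edges in an equatorial plane. Sequential acquisition of these well-separated dyes also makes phalloidin bleed-through negligible.

So I expect a high, low, high FABP3 profile: Alexa 488 signal over the cumulus cell bodies, a trough near background across the zona, and a rise again in the ooplasm, perhaps uneven or dimmer with depth because of lipid droplets. Phalloidin should peak at the cumulus cell cortices, give narrow peaks wherever the line crosses projections in the zona, and peak again at the oocyte cortex. Those actin peaks within the zona should have no matching FABP3 peaks, showing that the projections are present but contain no detectable FABP3.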